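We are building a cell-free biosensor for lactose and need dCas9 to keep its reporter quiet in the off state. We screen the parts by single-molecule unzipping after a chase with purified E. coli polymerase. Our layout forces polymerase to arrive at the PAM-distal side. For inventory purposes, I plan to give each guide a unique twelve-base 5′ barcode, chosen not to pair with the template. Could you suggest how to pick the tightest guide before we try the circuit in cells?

Put the barcodes on the tubes and leave them off the RNA. Choosing bases that cannot pair does not make them harmless. Polymerase dislodges the guide from its 5′ end while rezipping the DNA, and a dangling extension lets more polymerases through, probably by helping the hybrid begin to separate. Your off state could leak despite full occupancy.

Screen untagged guides first. Give the best one a 5′ inverted repeat of six or seven nucleotides that pairs with the displaced DNA strand. This bridges the bubble and should reduce leakage severalfold. Test it beside the untagged guide and a barcoded control, because the tail effect is only lightly documented and could vary between barcodes.

Use one chase time and one GreB concentration throughout. Run a pilot, then allow about 100 collisions per guide to distinguish 40% from 60%, using several chambers. Correct for templates missing either protein, polymerase that never arrives, and spontaneous dissociation. Confirm by bulk run-off. Repeat the three-way comparison in cells, where these effects are not established.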